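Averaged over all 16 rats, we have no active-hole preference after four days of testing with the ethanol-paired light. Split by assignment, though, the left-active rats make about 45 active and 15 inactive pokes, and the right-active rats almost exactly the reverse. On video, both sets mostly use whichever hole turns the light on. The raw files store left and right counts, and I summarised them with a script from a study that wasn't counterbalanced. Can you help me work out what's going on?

Your script is almost certainly treating the left hole as active for every rat. That would have worked in the study without counterbalancing, but here it swaps the labels for the right-active animals. Their true 45 active and 15 inactive pokes become 15 and 45, and averaging them with the left-active rats gives about 30 in each hole. The video supports this, since both sets favour the hole that turns on the light.

To confirm it, open the raw file for one right-active rat. If it shows about 45 right pokes and 15 left, while your summary lists 15 as active, you have found the error. A real left-side bias would give the same summary, but the raw counts would be higher on the left and the video would show those rats favouring the hole that does nothing. If the raw file and video disagree, poke each hole by hand and check which counter increases, in case the inputs or column labels are swapped.

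For the fix, make a separate assignment file listing each rat's ID and active side, taken from the programs actually run. Have the script use it to assign active and inactive counts, and make it stop with an error if an assignment is missing. Leave the raw files untouched, rerun all four days, and check one rat from each assignment by hand. If cue presentations were logged, they give you a useful automatic check, because a rat can't earn more cues than it made active pokes.

You should end up with roughly 45 active against 15 inactive pokes overall, a threefold preference, with no need to repeat the testing. Analyse hole and day as within-subject factors, and include assigned side to confirm that the preference holds in both sets. Also check the script's other inherited assumptions, such as session length and column order, and rerun any other counterbalanced data that have been through it.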